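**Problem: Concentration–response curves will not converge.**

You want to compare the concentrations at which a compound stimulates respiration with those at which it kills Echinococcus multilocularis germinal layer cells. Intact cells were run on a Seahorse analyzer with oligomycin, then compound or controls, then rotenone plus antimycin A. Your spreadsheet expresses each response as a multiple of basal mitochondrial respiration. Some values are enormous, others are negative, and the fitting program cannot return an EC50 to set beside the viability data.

**Likely cause:** The spreadsheet is dividing by almost zero. It defines mitochondrial respiration by subtracting the final oxygen consumption rate (OCR), yet rotenone plus antimycin A may fail to lower OCR in these cells. Their mitochondria still respond to uncouplers, so the remainder cannot be labeled non-mitochondrial.

**Check:** Only one laboratory has described this behavior. Run the inhibitors beside vehicle, and confirm that the same stocks suppress mammalian respiration. If parasite OCR falls to a clear plateau, keep the correction and look for another fault, such as detached cells.

**Remedy:** If the trace stays flat, remove the subtraction from every well. Deleting outliers will not repair it. Recalculate the response as (OCR after compound − OCR just before compound) / OCR just before compound, using wells that read well above cell-free background. Compare with each plate's DMSO and FCCP controls, and refit concentrations up to the peak across at least three independent experiments.

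Before relating the resulting EC50 to killing, confirm that the compound lowers TMRE fluorescence per unit aggregate area. Depolarization together with increased OCR supports uncoupling.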